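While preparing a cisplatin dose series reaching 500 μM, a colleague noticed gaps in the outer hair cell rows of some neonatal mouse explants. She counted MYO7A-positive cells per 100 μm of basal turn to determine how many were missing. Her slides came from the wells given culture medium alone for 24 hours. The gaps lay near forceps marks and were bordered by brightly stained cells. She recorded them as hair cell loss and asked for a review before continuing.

Her count is appropriate. MYO7A becomes a poor guide to survival when treatment drains the signal from cells that are still in place. A day of high-dose cisplatin can do this, probably by suppressing protein synthesis, and survival then has to be judged from actin structures and nuclei.

These slides, however, came from wells that received only medium. The tissue never met the drug, so that cause of fading is absent. In untreated explants, MYO7A counts and structural counts are expected to agree. Sharp gaps beside forceps marks, surrounded by bright cells, fit ordinary dissection injury.

She should proceed with the numbers she has. That means counting labeled inner and outer hair cells separately along matched basal stretches, dividing each count by the length in micrometers, multiplying by 100, and summarizing by explant. The gaps can stand as missing cells, and this question calls for neither a washout group nor rescoring. Her practical next step is to handle the tissue farther from the sensory rows and set a consistent rule for excluding mechanically damaged regions.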